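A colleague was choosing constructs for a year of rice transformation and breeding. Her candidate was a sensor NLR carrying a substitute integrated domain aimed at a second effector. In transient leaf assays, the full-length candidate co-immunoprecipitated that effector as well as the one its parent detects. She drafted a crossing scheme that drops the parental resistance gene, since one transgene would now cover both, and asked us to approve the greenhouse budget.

The scheme should wait, because it could discard the only gene that responds to the first effector. Most of the candidate is still parental protein, which may retain that effector in a pull-down without ever signaling.

The deciding experiment is a cell death assay. She should express parent and candidate with the helper NLR and each effector, including patches without effector and patches without helper. If only the second effector activates the candidate, specificity has switched, and the breeding plan still needs a source of the original resistance. If both do, dual coverage is worth testing in stable plants.

Her first blot also needed a receptor lacking the integrated domain. She should join the flanking regions now and compare all three receptors against both effectors at similar input levels, then test the purified substitute domain by gel filtration. A band that survives the deletion, with neither domain binding nor death, offers no reason to expect protection. Few receptors have been examined this way, so hers could go either way.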